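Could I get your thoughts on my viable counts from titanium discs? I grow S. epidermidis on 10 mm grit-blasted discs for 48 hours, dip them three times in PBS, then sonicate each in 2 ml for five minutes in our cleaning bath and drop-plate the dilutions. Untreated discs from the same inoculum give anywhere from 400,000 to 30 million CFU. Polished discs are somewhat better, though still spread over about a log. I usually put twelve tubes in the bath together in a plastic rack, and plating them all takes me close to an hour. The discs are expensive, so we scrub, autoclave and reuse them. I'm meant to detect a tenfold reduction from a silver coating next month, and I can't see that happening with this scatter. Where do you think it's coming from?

My best bet is uneven sonication. Cleaning baths have strong and dead spots, plastic racks absorb energy, and rough titanium holds on to cells. Surviving clumps also count as single colonies. Degas the bath for ten minutes, then suspend three or four tubes at fixed positions, chosen by where kitchen foil pits evenly. Vortex for 30 to 60 seconds before and after sonicating.

Reuse comes next, since scrubbing alters the surface and autoclaving bakes on residue. Sonicate in enzymatic detergent and rinse thoroughly before sterilising. Dipping can also tear off biofilm, so use gentle PBS exchanges with the disc submerged. The hour of plating probably matters least, and smaller batches will shorten the wait.

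To separate these, run four new and four reused discs, recording bath position and plating order. Sonicate each again in fresh PBS, count that too, then stain the discs alongside a sterile one. High second counts or patchy residual biofilm indicate poor recovery, while scatter confined to reused discs implicates cleaning. If the discs come clean and both groups still scatter, check the suspension for clumps, then suspect rinsing. For stubborn biofilm or clumps, try dispersin B or trypsin, checking that viability holds.

With a standard deviation of 0.4 log, six discs per group should comfortably detect a tenfold drop. Use new control discs for that experiment, and recover into a validated thiosulfate and thioglycolate neutraliser so silver stops killing in the tube.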